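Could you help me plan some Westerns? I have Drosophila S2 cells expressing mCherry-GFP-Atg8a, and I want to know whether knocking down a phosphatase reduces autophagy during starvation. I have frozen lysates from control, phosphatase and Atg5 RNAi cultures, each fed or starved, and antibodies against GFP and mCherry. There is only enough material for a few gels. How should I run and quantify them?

First find out which fragment autophagy produces in your cells. Free GFP is the customary readout, but a tandem reporter can shed Atg8 and leave both fluorophores in one piece. This can happen in NH4Cl-treated Dictyostelium, where scoring free GFP would give almost zero even in wild type. That evidence is narrow, and your fly construct may behave differently.

1. Calculate your fragment sizes, including linkers. Expect roughly 70 kDa for the whole reporter, 54 kDa for mCherry-GFP and 27 kDa for GFP.
2. Run the control and Atg5 samples first, keeping 20–100 kDa on the membrane.
3. Probe with both antibodies. The joined pair will react with each.
4. See which fragments decline, relative to total reporter, after Atg5 knockdown. Count those as product, whether that means the pair, free GFP or both.
5. For all samples, calculate product / (product + whole reporter) from background-subtracted anti-GFP signals.

Compare the phosphatase knockdown with identically treated controls. A lower fraction suggests reduced autophagic degradation, and an empty 27 kDa position alone is no reason to discard the experiment.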